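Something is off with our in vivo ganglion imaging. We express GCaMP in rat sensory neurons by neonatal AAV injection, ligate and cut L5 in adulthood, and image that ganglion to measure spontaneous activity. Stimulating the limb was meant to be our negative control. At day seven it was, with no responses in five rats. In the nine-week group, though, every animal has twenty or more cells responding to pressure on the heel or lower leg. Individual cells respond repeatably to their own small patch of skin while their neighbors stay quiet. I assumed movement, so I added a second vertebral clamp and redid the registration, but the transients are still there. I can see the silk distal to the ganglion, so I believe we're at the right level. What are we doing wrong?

Probably nothing is wrong with your imaging. My best bet is that L5 axons have regenerated past the injury and reached the limb. They can emerge just proximal to an intact ligature, rejoin the sciatic nerve and reach the paw by three to four weeks. Silence at day seven, followed by small, repeatable fields on the heel and lower leg, fits regrowth much better than movement.

To test it in your next terminal session, record spontaneous activity first, since recutting can silence much of it. Map several responding cells, then inspect the ligature's ventral side under a dissecting microscope. Regrowth starts out translucent but may resemble normal nerve by nine weeks. Free the stump and cut it and all regrowth just proximal to the ligature, well clear of the ganglion. Let the injury discharge settle and remap. Stimulate the central stump to confirm that the cells can still respond. A small pledget of 2% lidocaine is a reversible first step, provided it stays off the ganglion and L4.

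- If the responses vanish, the input travels through that nerve. Dissect out any tissue bridge and stain longitudinal sections for neurofilament. Axons bypassing the knot or tangled in the scar indicate regeneration, while an intact fascicle along the original course suggests an incomplete cut, which your day-seven results make less likely.
- If they persist, check for a missed strand, then block or cut L4. Losing them then suggests that you're imaging L4 or, less likely, seeing indirect activation from spared afferents. Confirm the level at necropsy by counting vertebrae and tracing the ligated nerve to the imaged ganglion, because scar can make nearby silk misleading.

For independent confirmation, inject a retrograde tracer into the responsive skin in a few rats and look for labeled L5 neurons about a week later.

If you need lasting disconnection, ligate twice, remove a few millimeters of nerve without disturbing L4, and consider capping the proximal stump, though none of these guarantees it. An earlier endpoint, around one week, is safer, since some limb responses can return by two. Keep limb stimulation as a check in every animal.

Your nine-week data are still useful, but analyze responsive and unresponsive cells separately, since reinnervation can change spontaneous firing and some apparent spontaneous activity could be driven by limb position or contact. Unresponsive cells aren't necessarily disconnected.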